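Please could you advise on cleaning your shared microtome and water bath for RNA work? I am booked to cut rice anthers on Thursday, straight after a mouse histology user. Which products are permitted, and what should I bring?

I'm not connected with your facility, so ask its manager before Thursday which products are permitted, particularly whether RNaseZap or RNase AWAY can go on the blade holder and bath lining. Following mouse histology is fine with a good clean, for which I'd allow 30 minutes plus warming time.

Bring gloves, lint-free wipes, RNase remover, 70% ethanol, new blades and an unopened box of charged slides. You will also want your own brushes, forceps, pencil, foil, a clean slide box and about 3 litres of RNase-free water. Add a glass dish baked at 180 °C for at least four hours.

1. Lock the handwheel, put the old blade in the sharps bin and clear away all wax scraps, which are the main source of stray tissue.
2. Remove stuck wax with the facility's approved cleaner. Avoid bleach on metal, and xylene or acetone on paint and plastic.
3. Wipe the holder, clamp and handles with ethanol, then RNase remover applied to a tissue. Wipe twice with RNase-free water and dry, since residue can corrode metal.
4. Unplug and empty the bath, wipe off the wax ring, treat with remover and rinse well. Refill with RNase-free water at 40 to 42 °C, without gelatin or other adhesive.
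5. Cover the bench with foil, change gloves and fit a new blade. Skim the water with a clean wipe between blocks.

If RNase remover isn't allowed, ethanol, a new blade and clean tools are usually enough for the microtome. If the bath is grubby, stand your baked dish of clean water in it, or float ribbons on drops of water directly on slides on a 42 °C warmer, which also makes tiny anther sections easier to keep in order.

For in situ hybridisation, dry the slides overnight at 37 to 42 °C, then store them with desiccant at 4 °C. For RNA extraction from whole sections, skip the bath, discard the first few and collect straight into RNase-free tubes.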